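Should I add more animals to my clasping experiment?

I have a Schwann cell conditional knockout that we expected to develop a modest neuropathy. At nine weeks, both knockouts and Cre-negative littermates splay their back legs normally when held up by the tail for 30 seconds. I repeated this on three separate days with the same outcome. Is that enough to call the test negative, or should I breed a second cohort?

Best answer: Film the mice you already have for one uninterrupted six-minute suspension each, and measure the angle between their hindlimbs at 1–2 and 4–5 minutes. Mild neuropathy can leave the splay intact for the first minute or two, with the legs creeping together afterward, while healthy mice mostly hold it to the end. More animals or more half-minute repeats would just sample the normal-looking period again.

You will need ethical approval for the longer hold. Use a fixed support, keep the abdomen in view, and take down any distressed mouse. Have a blinded colleague measure preselected frames with consistent landmarks, such as tail base to each heel. Average each window per mouse, then compare genotypes, with the later window as your main outcome.

Check that the Cre-negative mice mostly stay open, and graph each minute, as this timing has not been established across models. Follow up any narrowing with rotarod and nerve conduction. If there is none, call the test negative at six minutes and nine weeks, which still leaves neuropathy possible.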